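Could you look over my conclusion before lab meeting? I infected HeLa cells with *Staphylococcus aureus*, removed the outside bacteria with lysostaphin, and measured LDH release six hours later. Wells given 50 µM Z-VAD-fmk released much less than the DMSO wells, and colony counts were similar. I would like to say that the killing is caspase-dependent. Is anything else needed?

Yes, because your inhibitor may be acting on the bacterium's own protease. Staphopain A promotes death resembling apoptosis, and Z-VAD-fmk inhibits the purified enzyme, although its effect on it inside cells is unknown. Colony counts would miss this, as bacteria invade and initially multiply normally without it.

Run drug and DMSO against wild-type, staphopain A-deficient and complemented strains, continuing until the mutant lyses cells. Subtract uninfected readings and calculate 1 − (drug LDH / DMSO LDH). Surviving protection points to another target. Lost protection fits either staphopain inhibition or downstream caspases, so test caspase-knockout HeLa cells before concluding.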